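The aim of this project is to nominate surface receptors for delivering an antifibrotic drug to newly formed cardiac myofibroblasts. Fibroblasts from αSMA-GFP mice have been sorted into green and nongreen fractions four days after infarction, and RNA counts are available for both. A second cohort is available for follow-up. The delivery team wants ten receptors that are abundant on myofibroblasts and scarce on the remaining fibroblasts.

Receptor ranking will wait until we have a valid comparator. At day 4, about nine in ten green cells contain αSMA, but the reporter misses about four-fifths of αSMA-positive cells. An ideal receptor could therefore appear abundant in both fractions and be rejected.

We will first co-stain day 4 fibroblasts for GFP and intracellular αSMA, since evidence for the size of this gap is limited. We will record the αSMA-positive fraction (p), the share of those cells showing GFP (s), and the share of green cells containing αSMA (v). Contamination of the nongreen fraction is p(1 − s) / (1 − ps/v).

Unless s and v exceed 90% and contamination is below 10%, the second cohort will be fixed under RNA-preserving conditions and sorted by αSMA antibody, with green cells excluded from the negatives. We will verify RNA quality and Acta2 separation, then rank receptors from those libraries.

Although the reporter agrees well with the protein by day 10, that harvest would miss our treatment window. Existing counts will be labeled reporter-positive versus mixed.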